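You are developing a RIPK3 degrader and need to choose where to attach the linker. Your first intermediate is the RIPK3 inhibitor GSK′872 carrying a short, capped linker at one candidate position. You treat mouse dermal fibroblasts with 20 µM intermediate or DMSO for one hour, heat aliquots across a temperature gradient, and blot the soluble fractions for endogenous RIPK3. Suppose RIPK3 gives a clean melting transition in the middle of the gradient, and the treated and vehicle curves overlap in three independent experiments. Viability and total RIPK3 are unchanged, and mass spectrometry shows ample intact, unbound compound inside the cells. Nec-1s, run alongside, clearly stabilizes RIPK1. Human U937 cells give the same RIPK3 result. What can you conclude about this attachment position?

The blot measures how much RIPK3 stays soluble after heating. Binding shows up only if it changes the temperature at which the protein aggregates, so I need to consider what could leave that temperature unchanged.

Poor entry, breakdown and sequestration are unlikely, because ample intact, free compound is inside the cells. Unchanged viability and total RIPK3 argue against toxicity or protein loss distorting the curves. The transition sits in the middle of the gradient, where a shift should be visible, and three overlapping experiments make bad luck unconvincing. A peculiarity of mouse RIPK3 would not explain the U937 result.

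Nec-1s shows that the heating, fractionation and blotting can reveal stabilization. However, that is a different ligand on a different protein. It does not tell me whether occupying the RIPK3 pocket changes how RIPK3 precipitates. Aggregation of the full-length protein could be governed by its RHIM-containing region or by associated chaperones, with the kinase pocket contributing little. An inhibitor could also favour a conformation or complex that offsets the stability gained from binding. Either effect could carry over between species.

That leaves two explanations predicting the same curves. The linker may have spoiled binding, or this inhibitor scaffold may bind without producing a thermal shift. Nothing described shows that unmodified GSK′872 shifts RIPK3 under these conditions, so I cannot say that adding the linker has removed anything. Abandoning the position now could mean discarding a perfectly good attachment point.

I conclude that the position remains unevaluated, and I would keep it while running parent GSK′872 beside the intermediate in the same assay at comparable intracellular exposure. If the parent shifts RIPK3 and the intermediate does not, this linker has probably impaired engagement. If neither shifts it, the assay cannot judge this series. I am confident that the present data do not justify rejecting the position, though they offer no evidence that it works.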